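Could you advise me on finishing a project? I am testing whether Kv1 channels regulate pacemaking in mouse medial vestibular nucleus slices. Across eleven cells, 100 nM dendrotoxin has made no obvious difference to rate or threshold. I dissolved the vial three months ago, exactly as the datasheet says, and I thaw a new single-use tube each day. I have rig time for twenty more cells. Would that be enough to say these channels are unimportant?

First, find out whether your stock still works. Run it through your usual tubing onto a cerebellar slice and look for increased spontaneous inhibitory currents in Purkinje cells, leaving inhibition unblocked. Even correctly frozen, single-use aliquots may lose potency within weeks, and twenty more cells would carry the same bias.

A clear response supports your existing recordings. If there is none, you cannot tell when activity disappeared, so start again with a newly dissolved, verified batch. Aim to use it within four weeks. That limit comes from one laboratory's experience, and your own control takes precedence.

Next, prepare for a threshold drop of just 1.5 to 4 mV. With fast synaptic transmission blocked, measure vestibular firing rate without injected current. Then use steady current to return the interspike voltage to its pre-drug level, because depolarization inactivates sodium channels and can mask the drop. Average at least 50 peak-aligned spikes per condition and read threshold at 10 V/s.

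Claim a minor role in somatic firing only with proven toxin and confidence intervals that exclude meaningful changes.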